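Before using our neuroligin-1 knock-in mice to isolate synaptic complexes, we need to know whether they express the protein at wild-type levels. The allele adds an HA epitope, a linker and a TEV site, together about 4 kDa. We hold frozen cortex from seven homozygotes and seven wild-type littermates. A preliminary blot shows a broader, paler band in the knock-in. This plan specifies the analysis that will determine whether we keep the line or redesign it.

**Rationale.** The decision will rest on samples from which the tag has been removed. Comparing untreated lysates assumes equal detection, yet a few kilodaltons of tag can spread a band and produce a statistically convincing deficit at normal abundance. Adding animals would only measure that bias more precisely, and choosing an epitope far from the tag would not rule it out.

**Preparation.** We will select an antibody against the portion of neuroligin-1 that remains after cleavage. To preserve TEV activity, extraction will avoid SDS, heating and cysteine-alkylating inhibitors. Each animal of either genotype will supply one protease aliquot and one identically incubated mock aliquot.

**Digestion.** A pilot will begin at a 1:50 mass ratio of TEV to protein, at pH 8 with 1 mM DTT, for one hour at 30°C. Enzyme or time will be increased until HA signal is gone from neuroligin-1 and it runs as a single band near the wild-type position. Quantification will proceed only when both criteria are met.

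**Measurement.** Samples will then be denatured, with all four conditions represented on each gel. We will integrate the full band region, smear included, and normalize to loading. Treated and mock wild-type signals must agree, showing that the enzyme itself does not alter the readout.

**Estimation.** For each treatment, R will equal mean knock-in signal divided by mean wild-type signal, with a 95% confidence interval across animals. Cleaved R is the primary abundance estimate. Mock R describes blot signal only.

**Decision.** Recovery of R to about one will indicate a detection artifact and favor keeping the line. A persistently low R will indicate a likely true reduction, which some tags cause. Because the artifact is documented for just one protein, we will apply no borrowed correction factor and will confirm our conclusion by immunostaining cortical sections for native neuroligin-1.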